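An enzymologist would naturally assume that each nicotinamide released by Sirt4 marks one peptide processed. Yet a peptide bearing a hydroxymethylglutaryl group also makes the enzyme split its cofactor unproductively, releasing extra nicotinamide. A peptide-free blank misses this, because the peptide triggers it. In general, a control cannot subtract a contribution that appears only under the test condition.

**Exercise**

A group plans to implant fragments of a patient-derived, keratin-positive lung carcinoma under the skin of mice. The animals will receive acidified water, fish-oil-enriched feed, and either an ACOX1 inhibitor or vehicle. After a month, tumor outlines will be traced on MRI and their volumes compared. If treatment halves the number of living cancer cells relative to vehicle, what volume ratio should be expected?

**Solution**

Answering "one half" assumes that the total keeps a fixed relation to one part, which fails if the intervention adds other parts. Traced volume matches nicotinamide, living cancer matches processed peptide, and the vehicle arm matches the blank. Any filler that accumulates because of treatment is missing from that control. The ratio may thus lie well above one half, even near one, understating the benefit.

No exact figure can be predicted. In fish-oil-fed mice, an ACOX1 inhibitor can thin out a xenograft's cancer cells without measurably reducing its size, seemingly because fluid, necrosis and possibly stroma occupy the vacancies. Whether this patient's tumor behaves that way needs checking. The group should make volume and weight secondary, cut at least three evenly spaced levels, and score whole sections blind for pan-keratin-positive cells with intact nuclei outside necrosis. Efficacy should rest on their fraction of tissue area multiplied by drained weight.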